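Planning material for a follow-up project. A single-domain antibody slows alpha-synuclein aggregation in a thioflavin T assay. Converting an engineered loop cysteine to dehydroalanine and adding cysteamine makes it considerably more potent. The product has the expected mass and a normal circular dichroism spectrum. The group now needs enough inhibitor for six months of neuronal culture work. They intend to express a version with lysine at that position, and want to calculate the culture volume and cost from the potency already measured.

Base the estimate on making the cysteine precursor and modifying it. The measured potency belongs to that product, and the plan should assume that lysine loses the improvement. Even the parent's activity is not guaranteed.

Dehydroalanine has no stereocenter at its alpha carbon, so thiol addition yields both D and L residues, whereas a ribosome installs only L. The D form might carry the activity, or the reactions might rearrange the loop. Mass and circular dichroism exclude neither possibility. Neither is proven, and how often transfer fails is unknown.

Divide the amount of inhibitor required by the fraction recovered after modification, then by the precursor yield per liter, to obtain the culture volume. Add the cost of reagents, LC-MS and an activity assay for every batch, because mass does not report the D/L ratio.

To qualify the cheaper route, titrate four proteins together: parent, adduct, lysine variant and lysine variant subjected to the same reactions. Revise the budget only if the encoded protein matches the adduct in dose response and in the aggregation steps it inhibits.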